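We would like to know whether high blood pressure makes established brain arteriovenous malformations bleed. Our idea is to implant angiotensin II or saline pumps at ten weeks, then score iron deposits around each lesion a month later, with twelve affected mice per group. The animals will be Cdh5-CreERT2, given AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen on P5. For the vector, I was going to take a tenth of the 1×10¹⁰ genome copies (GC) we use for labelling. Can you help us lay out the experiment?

Taking a fraction of a labelling dose is the customary way to get a milder effect, but labelling aims for broad coverage, and malformations need only rare founding events. Your 1×10⁹ GC would create about sixty per brain. Deaths before implantation would bias both groups, and crowding would obscure which lesion had bled.

Aim for two lesions instead. At approximately 1.6×10⁷ GC per lesion, that is about 3×10⁷ GC per pup. Support for this figure is slim, so first test 1×10⁷, 3×10⁷ and 1×10⁸ GC from your lot for counts, spacing and survival to fourteen weeks.

Prepare 3×10⁹ GC/mL by serial dilution in PBS with 0.001% Pluronic F-68. Give anaesthetised P5 pups 10 µL retro-orbitally and 100 µg tamoxifen in corn oil subcutaneously.

Assuming 80% survive and 85% have a lesion, enrol at least 24/(0.80 × 0.85), or 36 Cre-positive pups, plus spares. Randomise the pumps, and include Cre-positive controls given empty vector and tamoxifen under both treatments. Score whole brains blind, and record any deaths after implantation as outcomes.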